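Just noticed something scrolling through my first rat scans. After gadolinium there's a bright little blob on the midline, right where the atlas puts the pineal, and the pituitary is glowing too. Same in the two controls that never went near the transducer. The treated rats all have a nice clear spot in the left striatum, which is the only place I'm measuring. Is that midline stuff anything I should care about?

No, that's normal. The pineal and pituitary lie outside the blood-brain barrier and have fenestrated capillaries, so they take up gadolinium in any rat, just as your controls show. You may also see the choroid plexus, median eminence and venous sinuses light up.

Carry on measuring the left striatum against the right, keeping both regions clear of the ventricles. The glowing pituitary is a handy injection check, too: if a rat ever has no striatal spot and a dim pituitary, suspect the injection before blaming the sonication.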